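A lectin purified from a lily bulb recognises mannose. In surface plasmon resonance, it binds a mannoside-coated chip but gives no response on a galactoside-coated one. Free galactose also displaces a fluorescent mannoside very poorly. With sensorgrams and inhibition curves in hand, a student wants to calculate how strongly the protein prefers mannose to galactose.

Most people would first divide the two half-inhibitory concentrations (IC50). Consider what that quotient contains.

At site A, which holds reporter R, simple competition gives approximately

IC50 = Kd(sugar, A) × (1 + [R]/Kd(R)),

where Kd denotes a dissociation constant. Dividing cancels the reporter term:

IC50(Gal)/IC50(Man) = Kd(Gal, A)/Kd(Man, A).

Now add an independent site B that encloses galactose's anomeric hydroxyl. B appears nowhere in these equations. It also contributes nothing on the chip, where the linker blocks that position. Both results are thus unchanged however tightly B binds, even if it rivals A's affinity for mannose.

We need a signal that includes B. Binding heat qualifies, because it sums over site classes:

Q = V[protein] Σ nΔH[sugar]/(Kd + [sugar]).

Here V is cell volume, n is sites per protein and ΔH is binding enthalpy.

Therefore, titrate each free sugar by isothermal calorimetry, subtract dilution heats and fit Kd. An IC50 ratio far exceeding the measured Kd ratio suggests separate sites. Since ΔH can be near zero, repeat flat titrations at another temperature.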